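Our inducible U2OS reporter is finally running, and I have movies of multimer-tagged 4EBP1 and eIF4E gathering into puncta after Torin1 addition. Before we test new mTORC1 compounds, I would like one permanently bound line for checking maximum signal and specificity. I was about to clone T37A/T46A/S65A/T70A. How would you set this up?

Puncta arise when 4EBP1 loses phosphates and binds eIF4E, linking the multimers. Additional sites probably contribute, because your proposed mutant still gains puncta under mTORC1 inhibition. It would understate the maximum and wrongly flag real inhibitors as nonspecific. Mutate all of 4EBP1's serines and threonines to alanine, or try the less established replacement of its RAIP motif with alanines. At matched expression, demand equally abundant puncta after 12 hours of vehicle or 50 nM Torin1. Findings are inconsistent among labs, so measure the four-site mutant's response in parallel.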